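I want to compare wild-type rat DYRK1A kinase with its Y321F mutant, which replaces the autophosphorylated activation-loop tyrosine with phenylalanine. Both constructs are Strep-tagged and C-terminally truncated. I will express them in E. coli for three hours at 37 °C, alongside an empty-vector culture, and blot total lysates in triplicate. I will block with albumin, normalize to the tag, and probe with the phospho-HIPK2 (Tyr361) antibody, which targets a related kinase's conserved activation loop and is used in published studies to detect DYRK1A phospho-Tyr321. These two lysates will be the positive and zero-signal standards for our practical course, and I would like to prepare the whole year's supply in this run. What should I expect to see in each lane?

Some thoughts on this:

DYRK1A autophosphorylates its activation loop as it folds, so bacteria should produce phosphorylated wild-type protein without an upstream kinase. Could expression at 37 °C spoil that? Some protein may aggregate, lowering phosphorylation per tag, but the folded fraction should still give a clear band. The truncation is harmless provided the catalytic domain remains intact. Albumin avoids the phosphoproteins in milk, and the empty-vector lane will expose bacterial proteins recognized by either detection reagent.

Does Y321F really remove everything the antibody could see? Phenylalanine cannot be phosphorylated, but the substitution weakens the kinase without necessarily killing it. It also leaves Tyr319 just two residues away in the same flexible loop. Because autophosphorylation occurs within one molecule, even slow activity could modify that neighbor, or another accessible tyrosine, during three hours of expression.

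Would the antibody notice? It was raised against HIPK2 and works on DYRK1A precisely because it tolerates differences around the phosphotyrosine. I therefore cannot assume that it will reject a neighboring phosphotyrosine in nearly the same surroundings. Any such signal would run at the same size as the wild-type band and be absent from the empty-vector lane. Tag normalization and triplicates would simply measure it more precisely, leaving students with a zero standard that has a band.

I expect a strong phospho-band for wild type, no band at that position for empty vector, and tag signal from both constructs. For Y321F, I see a real risk of a residual, possibly substantial, phospho-band. I am unsure of its strength, but concerned enough that I would not yet make the year's supply. I would first blot a small batch under the intended classroom conditions, and include a catalytically inactive construct such as D287N, which should be unable to phosphorylate any of its own tyrosines. If Y321F shows signal and that construct is blank, the inactive kinase becomes the zero standard for the bulk preparation.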